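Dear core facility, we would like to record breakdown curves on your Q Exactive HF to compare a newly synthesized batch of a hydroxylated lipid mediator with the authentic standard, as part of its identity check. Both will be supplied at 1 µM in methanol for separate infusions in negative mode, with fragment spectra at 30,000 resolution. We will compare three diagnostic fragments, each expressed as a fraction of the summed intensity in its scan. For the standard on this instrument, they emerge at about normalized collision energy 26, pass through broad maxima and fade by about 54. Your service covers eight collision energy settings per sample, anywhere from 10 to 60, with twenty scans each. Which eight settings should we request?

The standard's three fragments appear at about normalized collision energy 26 and fade by about 54 on this same instrument. Eight settings create seven intervals, so covering that span evenly gives steps of four. Spreading them from 10 to 60 would spend about half the settings where the diagnostic ions are barely present.

If a properly acquired series from 26 to 54 gave a misleading match, the likeliest fault in the settings would be a difference falling between points or outside the window. The maxima are broad, however, so steps of four should place several points across each curve. A compound that fragmented appreciably earlier or later should also show altered fractions within the window. I see little chance that a point at 10 or 60 would reveal something all eight others missed.

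The endpoints will have weaker signals, but they locate the rise and decline, and twenty scans should give useful averages. Expressing each fragment as a fraction of its scan largely removes spray drift and modest concentration differences. The conversion from normalized to actual energy is also no concern, because the same precursor mass and charge receive the same energy.

A stereoisomer could give indistinguishable curves, but no choice of energies would reliably fix that. Since this measurement is only part of the identity check, it limits what a match means without changing the design.

I would request normalized collision energies of 26, 30, 34, 38, 42, 46, 50 and 54 for both samples, each acquired as a separate setting with twenty scans. My one precaution would be to run both in the same session with identical isolation, ion target and scan range, because the summed intensity depends on which ions are recorded. I am confident that this is a sound use of the eight settings, given that the useful range is already known on this instrument, and I expect it to show any substantial difference in these three breakdown curves.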